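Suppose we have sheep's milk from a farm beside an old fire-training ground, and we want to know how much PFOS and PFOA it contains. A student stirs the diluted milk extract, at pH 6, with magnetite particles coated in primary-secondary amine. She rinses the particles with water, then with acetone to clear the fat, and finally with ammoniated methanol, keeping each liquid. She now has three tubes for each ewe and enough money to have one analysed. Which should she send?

She should send the acetone, in polypropylene with no PTFE cap liner or other fluoropolymer that could contaminate it.

Many of you chose the last tube, because a weak anion-exchange cartridge holds perfluoroalkyl acids through an organic wash until ammonia releases them. These particles, however, seem to rely partly on hydrophobic attraction. Plain acetone takes off most of the long-chain PFAS in about thirty seconds, with no base at all. Her ammoniated methanol probably contains only the remainder, and it could make a contaminated flock look clean.

Next time, she should deal with the fat first. She adds isotope-labelled standards to 2 g of milk and extracts with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride. She centrifuges, freezes the supernatant at −20 °C for an hour, and filters. She dilutes 1 mL twentyfold with water and adjusts it to pH 6, since the surface loses its positive charge near pH 8. She vortexes it with 20 mg of particles for ten minutes, collects them with a magnet, and sonicates them in 2 mL of acetone for 30 seconds. Finally, she removes the particles, evaporates nearly to dryness under nitrogen, and redissolves in 200 µL of methanol.

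Now, the evidence here is thin. It rests on one laboratory's particles, and the split between successive rinses is inferred. So before risking precious samples, run blanks and spiked control milk, and measure every fraction. For this check, add the labelled standards after elution, or they will compensate for the very losses you are looking for. Absolute recovery is 100 × (amount found − unspiked amount) / amount added, allowing for the aliquot taken. In the finished method, aim for corrected recoveries of 70–120% and relative standard deviations below 20%. Short-chain PFAS, neutral precursors and other amine sorbents need their own tests.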